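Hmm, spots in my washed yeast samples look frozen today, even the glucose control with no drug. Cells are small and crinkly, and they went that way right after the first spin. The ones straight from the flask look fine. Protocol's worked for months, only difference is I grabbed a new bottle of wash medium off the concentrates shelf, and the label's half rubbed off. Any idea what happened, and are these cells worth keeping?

It sounds like you washed them in undiluted concentrate, perhaps 10×, and gave them a hyperosmotic shock. Water leaves within seconds, so the cells shrink and wrinkle, and the cytoplasm gets so crowded that the spots stop moving. That fits both the frozen control and the healthy flask cells.

To confirm it, spin three aliquots from the flask and check them under the microscope after resuspending:

- Cells in the suspect medium should shrivel straight away.
- Cells in a tenfold dilution of it should look about normal if it is a 10× stock.
- Cells in known 1× medium, or their own supernatant, should look fine, which clears the spin itself.

I wouldn't keep the washed cells for measurements. Many will probably swell back and survive in normal medium, but the stress response changes glycerol levels, metabolism and gene expression for an hour or more, so looking normal doesn't make them a valid control. Mark today's data from them as compromised.

The flask culture is still good, so you can restart today with fresh 1× medium. If it has grown too dense, dilute it and allow a couple of doublings. Remake any drug solutions prepared from the suspect bottle, then flag it and set it aside, since even a successful dilution won't tell you exactly what's in it.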